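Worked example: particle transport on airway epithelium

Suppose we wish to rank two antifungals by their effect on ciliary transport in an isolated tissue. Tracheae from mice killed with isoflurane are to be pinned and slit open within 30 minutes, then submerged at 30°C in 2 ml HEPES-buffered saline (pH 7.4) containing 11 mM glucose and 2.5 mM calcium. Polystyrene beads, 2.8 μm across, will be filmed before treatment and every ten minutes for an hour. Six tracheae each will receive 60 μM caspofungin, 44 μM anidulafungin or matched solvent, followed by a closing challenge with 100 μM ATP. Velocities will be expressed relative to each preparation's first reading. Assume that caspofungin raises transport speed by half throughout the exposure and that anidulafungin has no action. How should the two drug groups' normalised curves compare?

My first concern is that an excised trachea may not hold a steady baseline. It could speed up as it recovers from dissection and isoflurane, or slow as it ages, and dividing by the first reading would not remove that drift. To hide a 50% stimulation, though, the caspofungin preparations would have to lose a third of their speed while the others lost none. With identical handling, I see no reason for that. Shallow, buffered saline with glucose and calcium at 30°C should sustain ciliary beating for an hour, and the solvent group will reveal any shared drift. Even a 20% decline would give about 1.2 against 0.8, preserving the ratio.

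I also wonder whether the beads faithfully report ciliary activity in submerged tissue. They follow cilia-driven fluid flow, so their speed depends on height above the epithelium. Filming the same region and focal plane should keep that variation well below the assumed effect.

I therefore expect both curves to start at 1, with caspofungin rising to about 1.5 by the first treated reading and staying there, while anidulafungin remains near 1 and overlaps the solvent curve. Caspofungin ranks higher, and a closing ATP response in the anidulafungin group would confirm that the tissue could still accelerate.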